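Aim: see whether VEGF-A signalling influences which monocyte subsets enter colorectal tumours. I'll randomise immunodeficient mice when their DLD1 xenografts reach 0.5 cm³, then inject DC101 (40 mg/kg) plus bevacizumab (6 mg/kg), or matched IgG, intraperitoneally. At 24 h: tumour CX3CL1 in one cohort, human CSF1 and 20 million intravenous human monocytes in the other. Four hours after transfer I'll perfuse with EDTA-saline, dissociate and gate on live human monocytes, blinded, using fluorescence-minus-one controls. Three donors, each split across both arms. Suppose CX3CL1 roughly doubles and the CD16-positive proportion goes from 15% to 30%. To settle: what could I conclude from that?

Let's put the doses and clocks side by side. A 25 g mouse gets 1 mg of DC101 and 150 µg of bevacizumab, roughly 7 and 1 nmol, against probably picomoles of tumour VEGF. The antibodies are absorbed over hours and persist for days, so blockade should hold throughout. CX3CL1 expression can respond within hours, and four hours allows monocyte entry but little CSF1-driven conversion to CD16-positive cells. Of 20 million monocytes, roughly 2 to 3 million are CD16-positive. Even if only 0.01% of the input is recovered, we have 2,000 cells, enough to separate 15% from 30%.

Could we simply be changing the anatomy by pruning vessels or shrinking the tumour? With a doubling time of roughly a week, even complete growth arrest gives only about a 10% size difference by 28 hours. Permeability and flow can change within a day, and some pruning may begin, but substantial regression generally takes several days. Fewer vessels would also reduce delivery of both subsets, whereas our shift requires a 2.4-fold change in their ratio. Altered shear might contribute, but anatomy is unlikely to supply that much selectivity so early.

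The denominator matters more for our wording. Starting with 15 CD16-positive and 85 negative cells, we reach 30% either by raising the positives to about 36 or by cutting the negatives to 35. Counting beads and tumour weights would tell us which happened.

If the shift holds across donors, we can conclude that acute VEGF-A/VEGFR2 blockade raises tumour CX3CL1 and shifts early human monocyte recruitment towards the CD16-positive subset in this model. VEGF-A signalling therefore does influence the mix. Claiming that more CD16-positive cells enter needs counts per gram. CX3CL1 is a plausible mediator, since these cells are rich in CX3CR1, but establishing that requires showing that blocking the ligand or receptor removes the shift.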